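In healthy-donor PBMCs cultured with 1 ng/mL IL-15, hypoxic suppression of NK degranulation (CD107a) and IFN-γ disappears within a week. On day 3, NK cells at 1% oxygen (pressurized by 2 psi) show less CD107a and IFN-γ against K562 than cells at 20%. By day 7, degranulation is equal and IFN-γ is higher in hypoxia. Culturing for a week to maximize suppression therefore makes hypoxia look harmless or helpful on these two readouts.

The IFN-γ reversal possibly arises because normoxic cells divide more, and cytokine output falls with division. Changing signals from other PBMCs could also explain it, since enriched NK cells show neither IFN-γ suppression nor reversal. Why degranulation equalizes is unknown. Pressure itself raises degranulation, so that equality may not hold in an unpressurized chamber.

Normal CD107a does not mean normal killing. Enriched NK cells cultured in hypoxia kill less by day 3 and remain impaired on day 7, when their degranulation is normal. Direct measurement of target death detects this deficit. One way is to image enriched NK cells with targets at a 2:1 ratio for up to 48 hours at 20% oxygen. The course of killing in whole PBMCs is not established. On day 7, expect no K562 killing deficit with 10 ng/mL IL-15 or feeder-expanded cells, although antibody-dependent killing stays impaired with 10 ng/mL IL-15.

A single day-7 harvest is still right for proliferation, for killing by enriched NK cells, or when your question concerns a week of hypoxia. For CD107a and IFN-γ with unpressurized chambers, patient cells, high-dose IL-15 or expanded cells, first pilot days 3 and 7 in a few donors. Use day 3 if suppression fades, and keep day 7 if it persists.

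One way to run the flow challenge is for five hours at each culture's own oxygen level. Subtract unstimulated background and report both arms alongside each donor's hypoxia/normoxia ratio, because a declining control can resemble hypoxic recovery. Before attributing an IFN-γ difference to proliferation, use a tracking dye to compare cells with equal division counts. Target choice also matters: on day 3, antibody-coated Raji cells reveal the CD107a deficit but no IFN-γ deficit.

To detect suppression of both CD107a and IFN-γ in low-dose IL-15, challenge whole PBMCs with K562 on day 3, and measure target death before making any claim about killing.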